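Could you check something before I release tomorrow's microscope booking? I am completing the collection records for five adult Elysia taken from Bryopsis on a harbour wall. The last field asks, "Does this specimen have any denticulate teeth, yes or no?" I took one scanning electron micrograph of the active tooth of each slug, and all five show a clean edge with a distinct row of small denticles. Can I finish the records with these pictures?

Enter "yes" for all five and attach each micrograph to its record. Clear denticles on one tooth establish that the animal produces them, which is all your form asks.

I would have told you to keep the booking if any of those edges had looked smooth. An Elysia can have a smooth active tooth and denticles on others, even old teeth in the descending limb, so a "no" would need close-ups along both limbs. The same would be true if you wanted to say that every tooth was denticulate. You have a positive observation for each slug, and nothing on the remaining teeth could reverse it.

Finish the job as you normally would. Match the image files to the specimen numbers, check that each has a scale bar, and add the remark "denticles present on active tooth, seen by scanning electron microscopy". Store the labelled stubs somewhere dry and free of dust so that others can use them later. You can give tomorrow's session to someone else.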